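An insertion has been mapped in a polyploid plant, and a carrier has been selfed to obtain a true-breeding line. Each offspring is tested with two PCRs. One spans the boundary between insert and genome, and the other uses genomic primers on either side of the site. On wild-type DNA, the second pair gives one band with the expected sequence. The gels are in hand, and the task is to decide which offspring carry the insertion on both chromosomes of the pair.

What a primer pair amplifies depends on which templates are available. Wild types and hemizygotes contain an intact, perfectly matched target that can outcompete related loci and give a clean read. In a homozygote, both target copies are too long to amplify, so a homeolog, the corresponding locus in another subgenome, may supply a band of the same size. Two bands can therefore mean either genotype. Wild-type and water controls cannot expose this, and how often it happens is unknown.

Since size cannot separate these products, sequence must. Align the target with its homeologs and paralogs, put the primers' 3' ends on distinguishing bases, and keep diagnostic differences inside the amplicon. Try both insertion junctions and record any failure.

Inheritance provides a warning. Disomic selfing gives a 1:2:1 ratio, so one third of carriers should be homozygous. The chance of none among n carriers is (2/3)^n, under 1% for twelve.

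The decisive step is to **sequence the flanking band from the two-band plants themselves**. Compare it with each homeolog and the genomic part of the junction product. Target sequence supports hemizygosity, whereas consistent diagnostic mismatches indicate a probable homozygote.

If the product is off target, redesign with more 3' mismatches to the homeologs, widening the interval if needed. Suspected homozygotes should lose the band while hemizygous siblings keep it. Retain one homozygote as a negative control.

If it is on target and homozygotes remain absent, suspect the insertion, particularly if a junction failed. A lethal deletion or rearrangement is plausible but unproven. Prefer another insertion, and do not assume Mendelian ratios.

For an independent check, run junction PCR on about 16 unselected selfed offspring. A normal hemizygote yields at least one negative with probability 1 − (3/4)^16, or 99%, and a homozygote yields none. Marker resistance cannot substitute if other insertions may be present.

Skip the extra sequencing when the locus has no close copies or a confirmed homozygote gives no flanking band under identical conditions.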